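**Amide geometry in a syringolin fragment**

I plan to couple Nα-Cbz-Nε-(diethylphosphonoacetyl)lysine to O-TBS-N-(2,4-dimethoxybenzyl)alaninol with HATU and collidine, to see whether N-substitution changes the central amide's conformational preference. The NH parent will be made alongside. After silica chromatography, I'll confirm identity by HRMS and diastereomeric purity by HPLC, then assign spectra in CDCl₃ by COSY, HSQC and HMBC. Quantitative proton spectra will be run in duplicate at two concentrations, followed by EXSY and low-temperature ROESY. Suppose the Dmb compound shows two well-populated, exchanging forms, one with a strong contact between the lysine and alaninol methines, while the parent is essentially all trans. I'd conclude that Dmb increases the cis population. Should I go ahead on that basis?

For this conclusion to be wrong despite clean spectra, either the two forms would have to be something other than central amide rotamers, or the diagnostic contact would have to be misassigned. Lysine epimerization is plausible during a slow coupling to a hindered secondary amine. However, epimers would not exchange in EXSY, and HPLC checks for them separately. Aggregation in chloroform is also conceivable with a phosphonate and several NH groups, but it should make the populations depend on concentration.

Rotation about the Cbz carbamate or side-chain amide is a more serious alternative, because either could give exchanging signals. Both groups are also in the parent, though, and neither rotation would bring the two methines together. A trans central amide holds the lysine alpha carbon and alaninol methine carbon on opposite sides of the C–N bond, whereas the cis form lets their protons approach to roughly 2 to 2.5 Å. A strong contact in just one form is therefore the expected signature of cis geometry.

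Could that cross-peak be an artifact? The methines belong to separate spin systems, so TOCSY transfer between them is implausible. Direct exchange connects the same proton in two forms and has the opposite sign to a true ROE. Exchange can relay a contact to the other rotamer, but cooling suppresses this, and a real contact must exist to be relayed. The Dmb benzylic protons could lie near the methines and give a misleading contact from the trans form, but HSQC and COSY should expose such overlap.

I also considered that cis and trans labels can be ambiguous for tertiary amides. Here the same two backbone carbons define the geometry in both compounds, so the comparison holds.

I would go ahead as planned. Given those observations, I'd be quite confident that Dmb increases this fragment's cis population in CDCl₃, with little risk of misassignment.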